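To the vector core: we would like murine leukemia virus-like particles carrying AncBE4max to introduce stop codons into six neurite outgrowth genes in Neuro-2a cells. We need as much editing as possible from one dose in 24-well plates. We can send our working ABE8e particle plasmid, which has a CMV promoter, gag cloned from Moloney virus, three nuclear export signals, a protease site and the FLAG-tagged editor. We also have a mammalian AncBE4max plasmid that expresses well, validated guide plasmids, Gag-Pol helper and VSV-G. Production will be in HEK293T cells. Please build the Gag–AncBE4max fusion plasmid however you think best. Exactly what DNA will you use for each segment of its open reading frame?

The quickest build would swap AncBE4max into the working ABE8e plasmid, and at the protein level I like that. The export signals favour cytoplasmic assembly, and cleavage frees the editor to enter the nucleus. AncBE4max is roughly 250 residues larger, but it travels as protein, so genome packaging limits don't apply. I wouldn't trim either uracil glycosylase inhibitor, since making stop codons depends on clean C-to-T conversion.

I'm less comfortable copying the DNA unchanged. Gag cloned from Moloney virus has native viral codons and splice signals, including an alternative donor within gag. In the virus, other RNA elements help the unspliced message reach the cytoplasm. In a CMV fusion construct, that donor could pair with a cryptic acceptor in the downstream editor and remove essential coding sequence. Helper Gag-Pol would still make particles, so a normal-looking preparation could carry little editor.

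Does success with ABE8e rule this out? It shows that this gag can be expressed, but the new cargo brings different potential acceptors. Likewise, AncBE4max expressing well alone says little about its behaviour behind a viral donor. Neither parent tests the combination. Synonymous recoding of about 1.6 kilobases of gag is cheap, preserves the protein and may improve expression too, which matters with only one dose.

Would recoding lose anything I need? The fusion requires neither packaging of its own RNA nor readthrough into pol, and the separate helper supplies protease. The editor is already suited to mammalian expression, so I see no reason to resynthesize it once the upstream donors are gone.

I will use synthetic, human-codon-optimized Moloney gag, with unchanged amino acids, no stop codon and predicted splice sites removed, including at junctions. Your ABE8e plasmid will supply the three export signals, protease site, FLAG and linkers in their existing order, plus the CMV backbone. Your mammalian plasmid will supply complete AncBE4max, including both nuclear localization signals and both UGIs. Missplicing is an unproven risk, but I'm reasonably confident this is the better build.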